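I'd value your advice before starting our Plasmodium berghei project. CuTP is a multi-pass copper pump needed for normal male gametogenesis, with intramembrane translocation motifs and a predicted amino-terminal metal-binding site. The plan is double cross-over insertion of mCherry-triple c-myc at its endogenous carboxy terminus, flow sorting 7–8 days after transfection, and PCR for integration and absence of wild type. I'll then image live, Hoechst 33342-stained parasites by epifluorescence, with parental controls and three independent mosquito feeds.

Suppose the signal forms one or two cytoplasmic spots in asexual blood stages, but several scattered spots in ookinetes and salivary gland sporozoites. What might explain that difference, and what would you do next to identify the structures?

The tag could misdirect or disable CuTP. However, male gametogenesis depends on this pump, so parental-level exflagellation and oocyst numbers in a line lacking wild type would make serious disruption unlikely. Merely obtaining sporozoites is weaker reassurance, because reduced fertility can still permit transmission.

Because mCherry tolerates acid and proteolysis, cleaved tag could also persist in digestive compartments. Spots consistently overlying haemozoin, with mostly free tag on an anti-myc blot, would suggest this, although it would poorly explain puncta in sporozoites, which digest no haemoglobin. Brief Hoechst staining should not create red puncta, and stained parental parasites cover bleed-through and autofluorescence.

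The likeliest explanation is that CuTP occupies vesicles whose number and distribution change with stage, perhaps storing or exporting copper as cell architecture and metal supply change. Acidocalcisome-like stores and Golgi or endosomal compartments are reasonable candidates, though spot counts establish neither identity nor copper content. The next step is deconvolved or confocal colocalisation at each stage, using VP1 or polyphosphate for acidocalcisomes, ERD2 for Golgi, Rab7 for endosomes and a green acidotropic dye in live cells. Anti-myc immunoelectron microscopy would then show whether the label lies on vesicle membranes.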